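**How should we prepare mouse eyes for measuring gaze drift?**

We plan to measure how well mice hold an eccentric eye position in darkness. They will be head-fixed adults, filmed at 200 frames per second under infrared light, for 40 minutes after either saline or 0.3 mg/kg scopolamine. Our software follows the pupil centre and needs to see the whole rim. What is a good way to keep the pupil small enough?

**Best answer**

Before choosing a drop, see whether your treatment occupies the receptor it would need. An agonist loses much of its effect at a blocked receptor, whereas an opposing pathway with different receptors can still be turned down.

The customary drop, pilocarpine, contracts the iris sphincter through muscarinic receptors, which scopolamine blocks. Your controls would track well while treated pupils stayed wide, and errors in locating their centres could pass for poor gaze holding.

So weaken the adrenergic dilator too, by adding brimonidine 0.2%/timolol 0.5% (Combigan) to pilocarpine. Brimonidine reduces noradrenaline release. The pairing rests on reported experience, and you should pilot the schedule in scopolamine-treated mice in the dark. Start with 1–2 μL of Combigan at injection and the same volume of 1–2% pilocarpine five minutes later, wicking away the excess each time. Record about 15 minutes after the second drop. Give both drops to the saline mice as well, so that any effect they have on drift isn't credited to scopolamine.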